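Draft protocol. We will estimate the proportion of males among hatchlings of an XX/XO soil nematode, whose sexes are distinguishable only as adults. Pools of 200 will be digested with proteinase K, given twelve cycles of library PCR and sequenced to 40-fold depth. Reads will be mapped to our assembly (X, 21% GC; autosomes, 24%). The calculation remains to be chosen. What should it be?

Comments. A copying step stands between the animals and the counts, and copying a mixture can consistently shortchange some members. Even a balanced pool of synthetic DNAs can emerge from bacterial cloning with many designs depleted, for unknown reasons.

Here I suspect the X, whose loss would read as extra males. In Strongyloides ratti, amplified female libraries can show an X:autosome ratio around 0.68, probably because the X is two points lower in GC. That mimics 64% males. Findings vary between laboratories, and your species needs its own test, so establish the female baseline first.

1. Pick unmated adult females and prepare replicate libraries.
2. Match the pools' DNA input, polymerase, twelve cycles, platform and mapping filters.
3. Measure the X:autosome ratio in the females (b) and each pool (R).
4. Assuming equal DNA per hatchling, report the male fraction as 2(1 − R/b), with uncertainty taken from the replicates.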